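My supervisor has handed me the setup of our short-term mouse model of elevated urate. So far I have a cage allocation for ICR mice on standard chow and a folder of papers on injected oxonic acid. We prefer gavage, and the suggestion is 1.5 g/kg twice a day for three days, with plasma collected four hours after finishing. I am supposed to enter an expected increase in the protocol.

I cannot extrapolate from those injections, because our oral schedule may inhibit uricase only partly. I will enter "possibly no rise at four hours." With 1.5 g/kg inosine in each dose, I would expect just 120 µM or so. Still, Kunming mice can respond to a week of oral inhibitor alone at 250 mg/kg daily, with kidney damage. Since results conflict between laboratories, my first experiment will compare saline, inhibitor, inosine and both, sampled at one, two, four and eight hours. That will determine our regimen and bleed time.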